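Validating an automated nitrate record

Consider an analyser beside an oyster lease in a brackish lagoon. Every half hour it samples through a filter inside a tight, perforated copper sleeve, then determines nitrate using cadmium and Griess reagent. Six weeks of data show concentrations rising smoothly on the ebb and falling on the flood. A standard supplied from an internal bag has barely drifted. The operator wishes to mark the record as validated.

A colorimetric reading is accurate only if samples yield as much dye per unit of nitrate as standards do. Here only the samples pass the sleeve. Copper dissolving from it can persist as Cu(I), apparently supported by natural thiols and chloride, and probably decomposes the diazonium intermediate. Results may be a fifth to nine tenths too low while still tracing convincing tides.

Pumping clean standard through the sleeve would settle nothing, because the thiols would be missing. Nor does the copper on the reduction column demonstrate safety, as it should remain metallic.

Validation therefore requires lagoon water. Fill bottles away from the inlet at the moments the analyser samples, covering the full salinity range, and analyse them independently. Look for a shortfall that changes with salinity. To isolate its source, run replicates of fresh lagoon water through sleeved and all-plastic inlets after half an hour's standing. Express the difference as 100 × (sleeved/plastic − 1) percent. If the loss exceeds replicate variation, flag the record and fit a plastic sleeve. No single multiplier will repair the data.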